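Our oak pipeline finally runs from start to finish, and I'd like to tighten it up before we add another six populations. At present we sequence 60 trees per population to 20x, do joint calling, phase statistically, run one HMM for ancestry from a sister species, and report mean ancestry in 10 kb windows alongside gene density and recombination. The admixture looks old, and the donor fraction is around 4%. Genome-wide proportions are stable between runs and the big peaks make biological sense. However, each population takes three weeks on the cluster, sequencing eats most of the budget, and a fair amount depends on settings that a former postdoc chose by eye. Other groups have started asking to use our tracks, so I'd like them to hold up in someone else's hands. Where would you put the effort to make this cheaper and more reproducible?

I'd first establish what resolution your tracks support, then sequence less deeply and drop phasing. With old, rare ancestry, 10 kb values can depend heavily on the caller, and more trees won't recover short tracts missed in every carrier. Mean ancestry in windows rarely needs 20x, and Ancestry_HMM works directly from read counts at informative sites, so you could also skip joint calling for new populations.

- Run a second caller on one existing population, using both mean posteriors and thresholded calls. Correlate the maps scale by scale with Haar wavelets to find where they agree.
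- Downsample that population to 0.5, 1, 2 and 4x, and compare the tracks with your current ones. I'd expect about 2x to do, though old, short tracts may need more. Keep all 60 trees, the deep reference panels, and perhaps five deep trees per new population.
- Replace the settings chosen by eye with ones tested on simulations of an old 4% pulse, plus a control without admixture. Vary admixture time, error rate and marker filters, and fix your acceptance criteria beforehand.
- Check accuracy across recombination and gene density classes. Detection power varies with both and can create the correlations you report, even when genome-wide proportions are stable. Tracts are longer and easier to find where recombination is low, so distrust a negative fine-scale correlation.
- Package it in Snakemake or Nextflow with a container, one configuration file and a small test dataset. Release tracks with the assembly version, uncertainty, informative site counts and a mask.

If low depth adds noise, use 4 to 6x. Publish at the scale that both the caller comparison and simulations support, which in oak could be 50 kb or far wider. Before release, have someone outside the group reproduce one chromosome from the README alone.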